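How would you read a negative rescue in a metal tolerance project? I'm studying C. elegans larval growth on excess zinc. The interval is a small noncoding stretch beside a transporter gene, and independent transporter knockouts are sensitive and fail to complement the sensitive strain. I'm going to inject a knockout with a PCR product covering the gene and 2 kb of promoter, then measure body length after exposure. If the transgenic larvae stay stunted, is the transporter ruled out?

Most people would try that PCR product, perhaps follow it with one fosmid, and then drop the gene. Starting short is sensible and usually works, but failure would not rule out your transporter.

Rescuing DNA can stretch well past a mapped interval. With exp-1 social behavior, two fosmids covering 70 kb succeed where either one is ineffective, although they also bring more DNA and extra genes. That is a different locus and trait, so check whether it applies to zinc tolerance.

If your fragment fails, test a fosmid with the untagged transporter and interval side by side with a broader overlapping pair. Above all, keep transporter dose equal, along with total DNA and marker, so that extra copies don't masquerade as a need for extra sequence. Measure growth on zinc in three or more independent lines per mix.

If one fosmid suffices, use it. If only the pair works, knock out the transporter within it and confirm that rescue disappears before cutting it down. If neither works, call the rescue inconclusive and follow your allele and complementation evidence.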